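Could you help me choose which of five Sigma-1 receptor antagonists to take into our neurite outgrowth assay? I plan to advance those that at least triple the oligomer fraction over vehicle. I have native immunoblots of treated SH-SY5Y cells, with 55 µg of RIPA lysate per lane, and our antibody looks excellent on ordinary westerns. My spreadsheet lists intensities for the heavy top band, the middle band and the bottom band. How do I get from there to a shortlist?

On blots like yours, the top band can be unrelated to the receptor despite a clean western. Including it inflates the vehicle baseline, so good compounds could miss your threefold cutoff.

Before ranking anything, run knockout lysate alongside yours at 25 and 55 µg. Background will persist without receptor and should weaken at the lighter load. Verify a bottom-to-middle shift after three hours of 2 µM BD-1047 on intact cells. If only those two bands vanish in the knockout, calculate middle/(middle + bottom) and divide by the vehicle value. These assignments have limited support, so finish the controls before committing.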